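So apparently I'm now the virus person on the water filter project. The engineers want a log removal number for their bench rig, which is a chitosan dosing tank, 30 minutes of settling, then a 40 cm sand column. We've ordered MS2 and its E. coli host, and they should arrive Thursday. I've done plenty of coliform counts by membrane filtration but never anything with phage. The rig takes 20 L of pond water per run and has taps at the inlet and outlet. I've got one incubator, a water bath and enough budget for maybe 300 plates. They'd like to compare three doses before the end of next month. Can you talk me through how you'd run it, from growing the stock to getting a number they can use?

I'd spike the pond water with MS2 and compare inlet and outlet counts by double-layer plaque assay, running each dose and a no-chitosan control three times.

1. Grow the host in tryptic soy broth at 37 °C to early log phase, since MS2 needs its F pili. Add about one phage per ten cells, incubate overnight, spin, filter at 0.22 µm and refrigerate. Expect at least 10¹⁰ PFU/mL.
2. Practice by titering this. Mix 0.1 mL of each tenfold dilution with 0.2 mL log-phase host and 3 mL of 0.7% agar held at 47 °C. Pour onto tryptic soy agar and incubate overnight.
3. Spike each 20 L to 10⁶ PFU/mL and sample before dosing. Hold some throughout the run to check natural die-off.
4. Collect outlet samples after three pore volumes have passed. Dilute promptly and plate that day. Flush or replace the sand between runs, checking for carryover.
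5. Plate three dilutions in duplicate from each tap. Twelve runs take 144 plates, leaving enough for practice, host-only blanks and unspiked water.
6. Using plates with roughly 20 to 200 plaques, subtract log outlet titer from log inlet titer. Report each dose's mean and spread, with pH and turbidity.

Before starting, check recovery of MS2 added to treated effluent, because residual chitosan can suppress plaques and exaggerate removal.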